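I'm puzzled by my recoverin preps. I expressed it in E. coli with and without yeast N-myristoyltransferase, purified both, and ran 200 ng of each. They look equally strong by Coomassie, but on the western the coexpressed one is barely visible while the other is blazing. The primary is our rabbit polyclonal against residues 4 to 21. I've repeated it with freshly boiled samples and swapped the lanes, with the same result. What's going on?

Most likely your coexpression worked, and the myristoyl group is interfering with antibody binding. It is attached to Gly2, right beside residues 4 to 21, and your serum was raised against a peptide without it. The lipid could obstruct the epitope directly or bury that stretch against the membrane or within partly refolded protein after transfer. Boiling won't help because the amide linkage is stable, and your Coomassie and lane swap already rule out loading and position.

The other possibility worth testing is that the myristoylated protein transfers or is retained differently. Run about 1 µg of each, transfer to a 0.2 micron membrane and stain with Ponceau before probing. Equal staining with unequal antibody signal points to recognition. You can also dot a twofold series of each prep, starting at 200 ng, directly onto nitrocellulose, which takes transfer out of the comparison. The cleanest test is a duplicate blot with an antibody against a distant part of recoverin, which should show equal bands. If the membrane staining is unequal instead, stain the gel afterwards and use a backing membrane to see whether you need a longer or shorter transfer.

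Confirm the modification by intact mass, looking for an extra 210 Da. That would also reveal N-terminal clipping, which is less likely but could remove the epitope with little change in mobility. If mass spectrometry is slow to arrange, compare tryptophan fluorescence in EGTA and calcium, since myristoylated recoverin shows a pronounced red shift on binding calcium.

For future comparisons, use an antibody to a central or C-terminal epitope, or simply quantify purified protein by A280 or Coomassie. Don't use this serum to measure total recoverin in retina, where the protein is acylated. Do keep it, though. The faint band may be the residual unmodified fraction, so running it against dilutions of your unmodified prep gives a rough upper limit on how much escaped myristoylation.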